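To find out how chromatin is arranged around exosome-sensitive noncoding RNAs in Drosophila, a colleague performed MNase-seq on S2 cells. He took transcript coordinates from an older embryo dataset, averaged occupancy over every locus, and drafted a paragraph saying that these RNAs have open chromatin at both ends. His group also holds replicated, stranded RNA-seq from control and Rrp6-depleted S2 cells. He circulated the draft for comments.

Most people would first bootstrap the curve to see whether both dips are significant. Yet a narrow confidence band says nothing about whether the loci belong in the class. Embryo entries that behave as stable transcripts in S2 cells could produce a reproducible terminal dip even as a small minority.

He should use the knockdown libraries before keeping that paragraph. After scaling each to ten million mapped reads and averaging replicates, he should divide depleted coverage plus one by control coverage plus one at each nucleotide. Loci that are consistently about doubled or more qualify. Among the others, he should distinguish expressed but unresponsive loci from those too faint to assess.

The revised figure needs separate traces for qualifying loci, other loci and the original list, plus coding and stable noncoding controls, over an unscaled 500 bp at each end. His claim should rest on the qualifying trace and withstand modest threshold changes. If both dips remain there, flanking genes and MNase bias are the next checks. Support for this concern comes from yeast, and these traces will show whether it matters in his cells.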